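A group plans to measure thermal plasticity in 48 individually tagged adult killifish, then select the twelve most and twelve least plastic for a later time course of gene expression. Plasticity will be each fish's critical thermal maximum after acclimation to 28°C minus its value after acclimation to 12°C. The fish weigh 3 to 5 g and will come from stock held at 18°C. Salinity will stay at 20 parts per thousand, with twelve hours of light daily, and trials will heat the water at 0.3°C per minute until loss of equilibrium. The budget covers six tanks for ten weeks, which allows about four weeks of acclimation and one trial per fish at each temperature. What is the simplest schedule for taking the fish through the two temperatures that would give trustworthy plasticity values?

The conventional schedule is a crossover, with half the fish starting cold and half warm. That protects the mean from time effects, but the purpose here is to rank individuals, so what matters is anything that could make an ordinary fish look extreme.

Suppose that prior testing or time in captivity raises the second reading. Plasticity would be inflated in cold-first fish and reduced in warm-first fish, so the selected groups could partly reflect schedule. Correction is possible, but requires estimating that offset. With one shared order, a common shift leaves the ranking intact.

Direction also matters. Acclimation is generally slower in the cold, so fish moved from 28°C to 12°C might retain warm tolerance, making slow acclimators appear unresponsive. Starting cold requires a smaller drop from the 18°C stock and leaves the large change for the faster, warm direction. It also puts the hotter trial last.

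Heat hardening from the first trial usually fades within days, so little should survive four weeks. Salinity, photoperiod and heating rate are constant, and fish of 3 to 5 g will closely track water warming at 0.3°C per minute. Tank differences and endpoint error remain possible sources of false extremes, and single trials cannot separate that error from true individual variation.

The best schedule is therefore the same for every fish, cold first. Distribute the fish randomly among the six tanks, cool gradually to 12°C, hold four weeks and test. Allow about a week for recovery and gradual warming, hold four weeks at 28°C and retest. As precautions, have one observer score all endpoints blind to earlier values, and rank fish after accounting for tank.

The selected groups should differ in true plasticity, though by less than measured. Confidence is reasonably good for that contrast, but lower for exact ranks and absolute values, which include any shared order effect.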